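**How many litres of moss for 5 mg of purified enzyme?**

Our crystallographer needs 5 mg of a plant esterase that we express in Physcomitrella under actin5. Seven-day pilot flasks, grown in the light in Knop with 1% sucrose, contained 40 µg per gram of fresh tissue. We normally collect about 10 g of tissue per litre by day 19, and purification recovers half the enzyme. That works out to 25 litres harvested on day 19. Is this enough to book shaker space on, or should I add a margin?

**Best answer**

Hold the booking, because your calculation pairs day 7 enzyme content with day 19 biomass. In illuminated moss, 1% sucrose can leave an actin5 product intact for a week and then reduce it to almost nothing by your harvest date. No sensible margin covers that. Switching to glucose risks a similar loss without useful extra growth.

Get the planning figure from a new pilot:

1. Remove the sugar. Use Knop containing microelements and 1 g/L MES, pH 5.5, inoculated at around 100 mg dry weight per litre and grown under light.
2. Include cultures with and without 10 µM of the auxin 1-naphthaleneacetic acid, which could shrink the volume you need. Sucrose cannot stand in for it, even though both induce caulonema.
3. Compare an early dose, on day 3, with a later one.
4. Run three or more replicates of each, measuring tissue esterase, biomass and nitrate on, say, days 7, 9, 12, 15 and 19.
5. For each date, multiply esterase per fresh gram by fresh grams per litre from that same date. Rank on this yield, as auxin can cost biomass.
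6. Schedule the harvest for the best condition's peak. Watch for nitrate running out or the medium browning, and do not count on a nitrate feed to extend the run.

The volume then follows:

Litres needed = target mass ÷ (peak yield per litre × purification recovery).

For your target and recovery, divide 10 mg by the measured yield in mg/L. Add a margin based on the spread between replicates, and recheck the timing if you change vessels.

The sugar effect has been characterised in just one line making one protein. Carrying your present recipe through day 19 beside the sugar-free cultures will show how strongly it affects the esterase.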